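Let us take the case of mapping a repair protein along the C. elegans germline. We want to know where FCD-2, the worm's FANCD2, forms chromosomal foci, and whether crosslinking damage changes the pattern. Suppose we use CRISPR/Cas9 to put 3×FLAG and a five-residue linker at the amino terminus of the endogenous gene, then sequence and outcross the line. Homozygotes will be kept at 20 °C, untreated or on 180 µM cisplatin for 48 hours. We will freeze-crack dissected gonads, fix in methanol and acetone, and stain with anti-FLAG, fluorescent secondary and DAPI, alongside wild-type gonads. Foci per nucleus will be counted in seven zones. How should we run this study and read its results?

I first ask what this staining relies on. Freeze-cracking with methanol and acetone is well established for worm embryos and gonads, and needs thin, accessible tissue with a target that stays put. Dissection removes the cuticle barrier, and chromatin-bound repair protein should survive even if some soluble protein is lost. That suits counting foci, while identically treated wild-type gonads will show me the anti-FLAG background.

Next I wonder whether the tag could disable FCD-2. It would have to disturb recruitment or turnover appreciably to change the map. A short terminal tag with a linker, expressed from the native locus in a sequenced, outcrossed line, makes that unlikely. I would confirm it by comparing embryo survival after cisplatin with wild type and an fcd-2 deletion, since untreated fertility alone says little about crosslink repair.

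Zoning also assumes that position reports stage. Cisplatin can arrest and enlarge mitotic nuclei and shift stage boundaries, and nuclei travel a long way in 48 hours. This could blur neighbouring zones but should not hide a clear induction, provided I record DAPI morphology too.

I would go ahead, using age-matched adults, treated and untreated animals of both genotypes, parallel staining and fixed imaging settings. I would collect stacks through whole nuclei, count DAPI-associated foci with a threshold set on untagged controls, and report each zone's distribution and meiotic stage, with gonads as the units of comparison. Foci above background can be read as sites of FCD-2 accumulation, and I expect cisplatin to increase them, especially in the replicating distal region. Extra pachytene foci could reflect damage carried forward from earlier stages, so I would not assume that they formed there. RAD-51 co-staining would help relate them to recombinational repair.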